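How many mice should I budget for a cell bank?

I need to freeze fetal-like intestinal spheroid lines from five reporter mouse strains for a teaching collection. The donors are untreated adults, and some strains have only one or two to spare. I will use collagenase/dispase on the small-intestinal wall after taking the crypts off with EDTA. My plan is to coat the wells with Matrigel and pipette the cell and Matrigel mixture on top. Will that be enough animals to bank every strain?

Best answer: Probably, if you change the seeding. Your cells are still suspended in gel, so they never get to attach on the coating. With direct embedding, expect only about one donor in three to work. Instead, put them onto the set coating in liquid EGF/Noggin/R-spondin medium and give them an hour at 37°C. Aspirate gently, add the top gel, and once it sets, feed that medium plus 10 µM Y-27632. Almost every donor should then yield. This comes from just one lab, so test both ways on a spare mouse's digest first.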